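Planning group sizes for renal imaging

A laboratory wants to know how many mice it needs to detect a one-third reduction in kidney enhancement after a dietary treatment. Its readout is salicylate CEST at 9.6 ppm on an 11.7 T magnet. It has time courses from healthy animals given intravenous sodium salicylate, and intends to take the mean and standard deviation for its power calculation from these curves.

Settle the agent before counting animals, because it determines the size of the effect. Sodium salicylate does not necessarily give the largest salicylate signal. Aspirin is CEST-silent, but esterases deacetylate it within minutes, and its delivery appears to be better. Its DL-lysine salt can give about three times the renal contrast. A one-third loss would then amount to roughly five percentage points instead of fewer than two.

Support for this ratio is limited and confined to healthy mouse kidneys, so run a pilot that includes the diet. After confirming tolerability, inject 100 µL of either agent, freshly prepared at 300 mM. Record for 60–70 minutes. Compute 1 − Mz/M0 from the saturated (+9.6 ppm) and unsaturated signals, subtract the baseline, and average over the peak at 30–40 minutes.

For 80% power at a two-sided 5% significance level, each group needs approximately n = 16σ²/δ² mice, where σ is the between-animal standard deviation and δ is the expected difference. Use an exact t-based calculation when n is small. Estimate σ separately for each agent, since stronger contrast saves animals only if the scatter grows less than the signal.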